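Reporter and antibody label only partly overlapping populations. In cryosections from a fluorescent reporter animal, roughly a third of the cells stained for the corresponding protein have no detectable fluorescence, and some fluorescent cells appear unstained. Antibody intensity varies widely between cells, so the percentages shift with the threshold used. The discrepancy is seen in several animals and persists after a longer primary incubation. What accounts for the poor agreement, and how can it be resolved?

The likeliest explanation is that both labels are being scored near their detection limits, with weak reporter fluorescence accounting for many of the missing cells. Fixation and freezing reduce native fluorescence, while a permissive antibody threshold counts background as positive. Fix in 4% paraformaldehyde for a few hours before freezing, avoid alcohol or acetone, and amplify the reporter with an antibody, such as chicken anti-GFP at 1:1000 for a GFP line. Put the endogenous protein in far red, where autofluorescence is lower.

Next, consider the antibody's performance. Longer incubation won't cure nonspecific binding or a masked epitope. Run a dilution series with and without citrate retrieval at pH 6, ideally alongside knockout tissue or a known negative region. Heating destroys native fluorescence, so the reporter will need antibody detection.

The remaining mismatch may be real. Transgenes can be silenced in some cells, and Cre recombination can be incomplete, leaving stained cells without reporter. Conversely, a stable reporter can outlast the protein, and a Cre reporter permanently marks past expression. A secreted or axonal protein may also be scarce in the cell bodies that make it.

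To sort these out quickly, repeat the amplified stain on three animals and a reporter-negative littermate. Outline cells using DAPI or an independent marker, measure both channels at fixed settings, and plot one intensity against the other. Set thresholds from the negative controls, for example at their 99th percentile, and report agreement in both directions over a range of cutoffs. Disagreement confined to dim cells suggests a detection problem, whereas brightly stained cells with no reporter suggest silencing or cross-reactivity.

If it persists, use fluorescent in situ hybridization for the endogenous transcript as the tiebreaker. Stained, reporter-negative cells containing the transcript mean the reporter is incomplete, while those lacking it cast doubt on the antibody. An incomplete reporter is still useful if the cells it labels are correct, but otherwise I'd move to a knock-in line.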